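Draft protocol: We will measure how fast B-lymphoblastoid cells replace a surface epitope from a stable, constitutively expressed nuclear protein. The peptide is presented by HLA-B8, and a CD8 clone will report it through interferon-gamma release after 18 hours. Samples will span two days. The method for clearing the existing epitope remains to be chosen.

Comments: Any recovery measurement needs an empty starting point, because whatever survives clearing gets mistaken for new supply. That is a concern for class II epitopes, which can withstand brief acid washes and for which 20 minutes on ice at pH 3.1 is an effective option.

The difficulty requires a class II restriction, however. HLA-B8 is class I, for which the ordinary short wash is well established. Go ahead with it:

1. Wash the cells in PBS and expose them to citrate/phosphate at about pH 3 for one to three minutes.
2. Neutralise with excess complete medium and wash.
3. Fix a starting aliquot, and reculture the remainder beside unstripped cells.
4. Fix samples at intervals, and express their background-subtracted recognition relative to the unstripped culture.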